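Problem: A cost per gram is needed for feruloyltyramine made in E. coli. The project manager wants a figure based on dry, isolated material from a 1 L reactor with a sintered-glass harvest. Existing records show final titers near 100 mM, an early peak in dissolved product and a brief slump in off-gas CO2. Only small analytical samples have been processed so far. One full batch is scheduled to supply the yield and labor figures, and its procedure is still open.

Likely source of error: Cost depends on how much product comes off the filter and how long that takes. It is tempting to tidy up the early peak by seeding the costing batch. Pure or crude seeds do remove the peak, but they can clog the filter while leaving the titer unchanged and the initial CO2 slump in place. The estimate would then include avoidable labor and losses. Stored broth distorts it similarly.

Remedy:

1. Run the batch without seeds. After expression in defined salts medium at pH 7 and an OD600 of 50–75, supply ferulic acid at about 5 mM/h with 10% excess tyramine at 22–28 °C.
2. Leave dissolved product to overshoot. It should settle near 0.2 mM once solids form.
3. Wait out a fall of about half in carbon transfer rate, which should reverse within five hours or so. If it persists and substrate accumulates, reduce the feed early in a run or harvest late in one.
4. Measure the final volume. Assay supernatant and whole broth, dissolving the latter's solids in pH 11 buffer. Precipitated grams equal (total mM − dissolved mM) × liters × 0.313.
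5. Vacuum-filter immediately through 16–40 µm glass and record the time. Do not base costs on broth held beyond two days at 4 °C.
6. Rinse the cake once or twice with 30–50 mL of 2% HCl, then dry and weigh it. Assay the filtrate for losses. Determine mass purity against a standard, since peak area overlooks salts and cell debris.
7. Calculate cost per gram as batch cost, including filtration labor, divided by (dry cake mass × mass fraction of product).

If the filter still blocks: The warning about seeds is qualitative and thinly supported. Smaller, sieved or later additions remain untested. Adopt one only if it beats an unseeded control on filtration time and recovery.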